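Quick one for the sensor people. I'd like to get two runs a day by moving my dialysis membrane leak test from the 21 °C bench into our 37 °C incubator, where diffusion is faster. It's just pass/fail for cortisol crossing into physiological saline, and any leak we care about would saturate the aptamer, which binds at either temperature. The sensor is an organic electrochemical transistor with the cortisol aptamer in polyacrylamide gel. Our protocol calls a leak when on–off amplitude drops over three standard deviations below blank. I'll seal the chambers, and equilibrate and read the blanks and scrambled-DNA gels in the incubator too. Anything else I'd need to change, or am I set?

Going from 21 to 37 °C lowers water's viscosity by about 30%, so cortisol should diffuse roughly one and a half times as fast. A diffusion-limited six-hour wait becomes about four hours, plus warming time, which may well fit two runs into your day. Sealing deals with evaporation, cortisol is stable over those hours, and ordinary polyacrylamide has no collapse transition in this range. A modest loss of affinity is also unimportant when any relevant leak saturates the aptamer.

Saturation does not fix the size of the electrical response, however. Cortisol is neutral, and saline screens charge within about a nanometre, so the amplitude drop probably depends on aptamer folding changing how ions move through the gel and into the channel. Those ions vastly outnumber the aptamers, and warming raises their mobility by around a third. If binding works by slowing the channel's charging, faster ions could let it switch almost fully within each pulse even with cortisol bound. Warming may also change the unbound aptamer's shape, narrowing the difference between the two states. The aptamer could then be fully occupied while the drop shrinks, and more cortisol would not restore it.

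Your warm blanks correct the baseline and capture its scatter, while the scrambled gels reveal nonspecific responses. Both are expected to show no cortisol signal, so they would look just the same if the sensor had stopped reporting it. A response of five standard deviations on the bench would fall below your cutoff if it halved or the noise doubled. I cannot tell whether that will happen, but the result would be leaking membranes that pass.

Before switching, read a few aptamer sensors at 37 °C in saline spiked to the concentration your smallest relevant leak would produce, using the shortened run time. If all fall comfortably beyond three standard deviations below the warm blanks, move the test as planned. If they do not, keep the dialysis step in the incubator and read the collected saline, cooled to 21 °C, on the bench.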